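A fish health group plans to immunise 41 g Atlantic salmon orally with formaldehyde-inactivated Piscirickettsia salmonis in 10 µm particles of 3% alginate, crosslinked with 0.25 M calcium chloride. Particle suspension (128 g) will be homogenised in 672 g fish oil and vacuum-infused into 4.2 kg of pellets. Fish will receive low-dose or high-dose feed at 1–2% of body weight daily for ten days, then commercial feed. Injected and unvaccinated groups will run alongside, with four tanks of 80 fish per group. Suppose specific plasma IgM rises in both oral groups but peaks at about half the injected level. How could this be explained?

The most likely explanation is that the oral vaccine works, but delivers antigen to the systemic immune system less efficiently than injection does. Provided IgM stays low in the unvaccinated fish, the rise shows that immunogenic material survived feed preparation and passage through the gut.

Alginate protects antigen in the acidic stomach and releases it in the intestine, but some is still digested or lost in the faeces. Only a fraction crosses the epithelium, mainly in the distal intestine, to stimulate cells in the spleen and head kidney. Injection places the whole dose inside the fish, and any adjuvant prolongs the stimulus. The gut also tends to restrain responses to ingested antigen, and part of its response is local, including IgT, which a plasma IgM assay misses. Similar peaks at both oral doses would fit a limit on uptake or responsiveness.

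Could the fish simply have eaten less because the particles were unpalatable? That is unlikely to account for the gap. The suspension is only about 2.6% of the 5 kg of finished feed and is mostly water, so alginate itself contributes roughly 0.1% or less. It is bland, and it is carried into the pellets in fish oil, which salmon readily accept, at an ordinary ration for their size.

A peak of half the injected level is therefore a credible systemic response for a vaccine given in feed.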